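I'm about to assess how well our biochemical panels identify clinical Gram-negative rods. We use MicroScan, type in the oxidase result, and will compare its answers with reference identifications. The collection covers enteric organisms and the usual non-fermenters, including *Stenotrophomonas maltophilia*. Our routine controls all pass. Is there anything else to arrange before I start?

Buy a second manufacturer's oxidase test. *S. maltophilia* can read positive with one product despite passing controls, and that entry alone can make MicroScan name another non-fermenter. Try both products on your controls and ideally ten or more confirmed *S. maltophilia* from outside the collection. Choose the one that reads them as negative while detecting positive controls. Check suspect positives with the other brand, let the better-verified product decide, and recalculate with unchanged wells. Keep positives that both confirm. The evidence is thin, so count how often your products disagree.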